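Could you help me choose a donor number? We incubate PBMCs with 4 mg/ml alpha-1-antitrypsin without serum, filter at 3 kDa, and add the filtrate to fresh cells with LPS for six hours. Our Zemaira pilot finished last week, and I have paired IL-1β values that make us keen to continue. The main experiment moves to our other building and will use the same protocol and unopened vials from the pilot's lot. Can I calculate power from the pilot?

Suppression in these experiments arises from something small that passes the filter, and it tracks the free Cys232 thiol of the antitrypsin used. Borrowed effect sizes therefore fail when someone replaces a product purified with a reducing step, such as Zemaira, with thiol-poor Prolastin, or relies on ATP assays, where the ranking reverses. You are keeping the same lot, stimulus and protocol, so your pilot is the right basis for an ordinary paired calculation.

For each donor, take the log of the ratio of IL-1β with treated-cell filtrate to IL-1β with untreated-cell filtrate. Calculate the mean, d, and standard deviation, s, of those values. For 80% power at a two-sided 5% level, start with n = 7.85 × (s/d)², round up, and add about two donors to allow for using a t test.

Small pilots give uncertain estimates, so repeat the calculation with a somewhat smaller d and larger s. Allow for failed cell isolations, keep your usual controls, and begin recruiting.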